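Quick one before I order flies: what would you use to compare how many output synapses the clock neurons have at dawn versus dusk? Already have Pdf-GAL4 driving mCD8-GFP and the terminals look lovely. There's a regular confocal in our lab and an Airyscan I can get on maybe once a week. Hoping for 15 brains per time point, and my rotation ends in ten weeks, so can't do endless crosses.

I'd order UAS-brp-short with a red tag (mCherry or mStrawberry) and cross it to your Pdf-GAL4, mCD8-GFP stock. One cross gives you countable active zones within the green terminals. GFP alone won't do, because the s-LNv arbor spreads and retracts daily, and its shape doesn't tell you synapse number.

Entrain the progeny in 12:12 light and dark at 25°C for at least three days, then fix at ZT2 and ZT14, collecting the latter under dim red light. Two incubators in antiphase let you dissect and stain both groups together. Fix for 20 to 30 minutes in 4% formaldehyde, and dissect 20 brains per group to keep 15.

Use the Airyscan for the counts, with a 63x oil objective, roughly 0.17 µm steps and fixed settings. One dorsal projection per brain should take three or four sessions in total, with both groups in each. Count puncta blind in 3D within a GFP mask in Fiji, reporting totals and arbor volume. Your own confocal is fine if it gives matching counts on a few pilot brains.

Allowing for shipping, you should be imaging by week five or six. Order the STaR stocks as a backup if you can get the components already combined. They label Brp at endogenous levels, which helps if Brp-short aggregates. Skip nc82 for counting, since it labels the neighbours' synapses too.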